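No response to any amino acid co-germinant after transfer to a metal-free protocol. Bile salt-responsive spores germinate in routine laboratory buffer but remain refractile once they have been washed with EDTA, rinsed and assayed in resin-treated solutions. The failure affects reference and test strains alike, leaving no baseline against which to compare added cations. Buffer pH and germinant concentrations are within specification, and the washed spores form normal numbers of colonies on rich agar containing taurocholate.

The likeliest cause is that the protocol has removed trace calcium needed for germination. Clostridioides difficile, assuming that is the organism, appears to need low-micromolar calcium, possibly as a cofactor, far below the levels at which calcium acts as a co-germinant. Even micromolar chelator can block the response. Normal colony counts show that the spores are viable, and rich agar would resupply the missing metal.

It is uncertain whether the trace normally comes from spores or reagents, so there are three possibilities worth separating:

- Calcium has been stripped from the spores, the solutions or both. Adding back a defined amount should at least partly restore germination.
- EDTA has carried over and is binding the remaining traces. Five or more washes in metal-free water, with a change of tube, should remove it.
- The resin has altered the solutions, for example by removing magnesium or shedding chelating beads. Filter treated solutions, and add high-purity germinants afterwards.

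For the quickest diagnosis, test water-washed and EDTA-washed reference spores in both routine and resin-treated buffer, using about 10 mM taurocholate and 50 mM glycine at 37 °C. Run all four combinations with 0, 0.01 and 1 mM CaCl2, and score refractility at 30 and 60 minutes. Failure that follows the spores implicates the wash, and recovery after further rinsing points to carryover. Failure that follows the buffer implicates the resin treatment. If calcium does not rescue, try magnesium, then omit the EDTA wash.

The simplest baseline is water-washed spores in untreated buffer, labeled "no added calcium". If you need a defined background, titrate CaCl2 into the treated system at 0, 1, 3, 10, 30, 100, 300 and 1000 µM, with and without amino acid. Choose the lowest concentration that gives a reproducible, partial response with amino acid and little with bile salt alone. Compare other cations on that background, and also without calcium to distinguish enhancement from substitution. Treat the flat metal-free condition as a separate depletion test, since using it as the baseline would make the calcium signal look essential.

Use HEPES and plasticware, as phosphate precipitates several cations and glass can leach them. Keep spore density low and constant, because germinating spores release their own calcium. If stripped spores remain inconsistent, use water-washed spores and measure background calcium by ICP-MS.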